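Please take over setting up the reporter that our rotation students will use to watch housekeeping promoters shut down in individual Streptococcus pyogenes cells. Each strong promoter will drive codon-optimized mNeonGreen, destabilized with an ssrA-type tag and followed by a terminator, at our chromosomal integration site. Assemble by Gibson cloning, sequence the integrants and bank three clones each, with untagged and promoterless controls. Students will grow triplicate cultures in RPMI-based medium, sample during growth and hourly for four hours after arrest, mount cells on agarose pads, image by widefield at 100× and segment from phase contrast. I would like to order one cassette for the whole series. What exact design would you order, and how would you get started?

To see a promoter shut down, I need a reporter that is visible during growth and disappears within a few hours of arrest. Once division stops, dilution no longer helps, so the tag has to deliver both properties.

Oxygen for chromophore maturation worries me little, since S. pyogenes tolerates air and thin pads allow some access. Medium fluorescence should be modest in RPMI, and the promoterless strain will reveal cellular background. Chains complicate segmentation, but that doesn't affect the order.

Tag strength is harder to dismiss. The native ending, LAA, is recognized efficiently by ClpXP and could destroy most mNeonGreen before it matures. From a single chromosomal copy, even a strong promoter might then look promoterless. A weakened ending could instead leave protein lingering after arrest, especially as starved cells run short of the ATP that proteolysis needs. I can't reliably transfer variant half-lives from other species, and the planned controls would expose a bad choice only after the whole series was built.

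My provisional cassette would contain a promoter slot, a fixed ribosome-binding site such as AGGAGG about seven bases before ATG, codon-optimized mNeonGreen, the streptococcal tag with a weakened ending (AKNTNSYAASV), TAA and the terminator, all flanked by Gibson overlaps. I would confirm the tag's stem against your strain's ssrA gene.

I would order that one cassette, but pilot the tag before building the series. Using primers, I would make LAA, AAV, LDD and untagged versions alongside ASV, all behind one promoter. I would image them in your medium during growth, then follow signal loss after blocking translation in both growing and arrested cells. The series would get whichever version is clearly above background yet fades well within four hours. I am fairly sure that choosing blind risks an unusable series, and much less sure that ASV will win.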